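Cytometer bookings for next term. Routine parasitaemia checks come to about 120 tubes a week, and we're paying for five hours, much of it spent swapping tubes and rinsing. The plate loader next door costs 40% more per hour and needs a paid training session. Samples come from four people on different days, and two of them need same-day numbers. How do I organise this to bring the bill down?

I'd batch the samples on your current cytometer first. You're spending 2.5 minutes per tube, and shared sessions could plausibly bring five hours down to about three and a half with no training fee.

1. Check the minimum booking and billing increment on both machines, since short sessions only save money if you're charged for the time you use.
2. Give the two people who need same-day numbers a shared slot on the days they need it. For just a few cultures, a Giemsa smear can replace the booking.
3. Have the other two fix and refrigerate their samples, then add them to one of those slots weekly. A usual fix is 4% PFA with 0.0075% glutaraldehyde for 30 minutes, followed by a PBS wash. First compare fresh and stored samples across your parasitaemia range, including uninfected cells.
4. Arrive with everything stained and in order, and use one saved template with automatic stopping. Collecting 30,000 to 50,000 red cells is plenty around 1% parasitaemia, though you'll want 100,000 or more near 0.1%.
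5. Do the full clean once per session, if facility rules allow. Run a blank after a high sample to see whether you can drop the rinses between tubes.
6. Log billed time for two weeks, then cut the standing booking to match.

The plate loader wins only if it takes less than about 71% of your tube time. That means under 3 hours 34 minutes against today's five hours, or under two and a half hours against a streamlined three and a half. Ask its operator how long a real plate takes, including mixing, washes, startup and shutdown.

If it clears that bar, divide the training fee by the weekly saving to see whether it pays back within the term. I'd then train just one person to run the pooled fixed samples and leave the small urgent runs on tubes.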